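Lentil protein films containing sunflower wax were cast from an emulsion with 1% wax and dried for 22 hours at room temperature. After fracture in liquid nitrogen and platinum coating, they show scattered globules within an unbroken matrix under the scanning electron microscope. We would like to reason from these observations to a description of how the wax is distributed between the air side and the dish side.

Slow drying lets wax move, so total wax = top wax + interior wax + underside wax. Globules establish that the interior term exceeds zero. Fracture images chiefly register topography, so an invisible boundary cannot set either remaining term to zero.

We therefore need compositional contrast. Dye the wax with Sudan III before emulsifying, recast, and compare sections with wax-free ones by differential interference contrast near 200×. Survey both faces by electron microscopy too. Dye-rich bands indicate partial stratification, while color throughout with matching surfaces indicates dispersion. Hidden layering is sparsely documented, so test for it.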